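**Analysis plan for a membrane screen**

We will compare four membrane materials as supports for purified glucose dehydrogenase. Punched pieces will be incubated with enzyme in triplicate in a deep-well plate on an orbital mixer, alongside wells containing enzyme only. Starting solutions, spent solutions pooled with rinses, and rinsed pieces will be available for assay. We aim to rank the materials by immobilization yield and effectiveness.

Protein depletion will be the basis of both outcomes. Mixing with a membrane can inactivate unbound enzyme even if the enzyme-only wells remain fully active. Ranking by activity loss could therefore mistake a damaging material for a good binder.

For each well, we will determine total protein and activity initially (P₀, A₀) and in the pooled liquid (P₁, A₁). Each material will have its own protein blank of buffer mixed with that membrane. Membrane activity, M, will be assayed under the same conditions as the liquids. Wells with precipitate will be flagged because it inflates calculated binding.

We will calculate yield as (P₀ − P₁)/P₀ and effectiveness as M/[(P₀ − P₁) × A₀/P₀]. Activity yield, (A₀ − A₁)/A₀, will be labeled apparent.

With weak binding, activity alone may overstate yield and understate effectiveness about twofold. That estimate has a narrow basis, so we will check each material for a decline from A₀/P₀ to A₁/P₁ exceeding replicate error. Affected materials will be retested with slower mixing, and activity per gram will inform the final speed.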